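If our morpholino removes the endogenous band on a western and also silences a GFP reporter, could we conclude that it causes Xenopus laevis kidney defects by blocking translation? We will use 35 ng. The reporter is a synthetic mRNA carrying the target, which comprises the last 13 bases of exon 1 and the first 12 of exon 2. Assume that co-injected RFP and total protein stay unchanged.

General suppression of protein synthesis would be excluded by the steady RFP. The gap is that your stand-in arrives ready-made, whereas the real target has to be processed. A test that bypasses a step cannot reveal interference with it, and something bound beside a cutting site probably impedes the cut.

Your reporter would thus show that the oligo can stop translation, while the embryo's own protein might be disappearing through failed splicing. You could claim depletion, but the mechanism might be wrong.

Half of a junction target, around 12 bases, can be enough to leave an intron in place, although the evidence for this is slim. Targets inside internal exons, AUG included, can produce skipping. Test for both at 35 ng by RT-PCR from exon 1 to exon 2, and to exon 3 if exon 2 is internal, with DNase treatment, a control lacking reverse transcriptase and control-injected siblings. Sequence abnormal products and quantify the correct one. Favour a translation block only if that one holds steady, and confirm the kidney defect with a non-overlapping oligo.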